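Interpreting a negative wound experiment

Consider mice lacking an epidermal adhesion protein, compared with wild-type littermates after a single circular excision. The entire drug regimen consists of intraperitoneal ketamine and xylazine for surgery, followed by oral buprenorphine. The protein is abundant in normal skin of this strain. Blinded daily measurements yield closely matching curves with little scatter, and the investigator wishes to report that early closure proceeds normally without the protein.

A negative result calls for a look at the drug regimen. Where bupivacaine is infiltrated around a wound, it can retard early closure and abolish a genotype difference, despite equal dosing and an unaltered closure day. This has limited support and is not found consistently, so investigators who use it should verify their result with saline controls.

Here every drug was systemic, and none was a local anaesthetic. The conventional comparison is therefore appropriate.

First normalise each area to its starting value, giving f(t). Next obtain each animal's area under the curve by adding [f(t) + f(t+1)]/2 for successive days. Evaluate days 0–5 separately, as later catching up can conceal an early lag. Finally, calculate the difference between genotype means and its confidence interval, counting each mouse once.

An interval that excludes any meaningful difference supports the investigator's statement. The report should specify the strain and all drugs, since systemic analgesia may itself affect healing. Extending the claim to other genetic backgrounds requires testing them.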